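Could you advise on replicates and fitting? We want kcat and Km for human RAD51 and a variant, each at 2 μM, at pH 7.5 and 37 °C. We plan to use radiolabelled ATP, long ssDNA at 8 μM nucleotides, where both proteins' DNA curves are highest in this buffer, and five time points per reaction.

All your fits will rest on one level of a stimulating ingredient. When a response rises and then falls, a level chosen too high depresses it, and replication won't reveal that. RAD51 behaves this way with ssDNA, and beyond its optimum wild type can sink to the rate of a variant with nearly twofold lower turnover.

For that to affect you, wild type would have to be on the descending side. Your four nucleotides per protomer is close to stoichiometry and puts both proteins at their maximum, so the ordinary design holds.

Keep DNA at 8 μM and run about eight ATP concentrations from 5 μM to 1 mM, in triplicate. Fit initial rates to v = kcat[E][ATP]/(Km + [ATP]), taking [E] as 2 μM protomers.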